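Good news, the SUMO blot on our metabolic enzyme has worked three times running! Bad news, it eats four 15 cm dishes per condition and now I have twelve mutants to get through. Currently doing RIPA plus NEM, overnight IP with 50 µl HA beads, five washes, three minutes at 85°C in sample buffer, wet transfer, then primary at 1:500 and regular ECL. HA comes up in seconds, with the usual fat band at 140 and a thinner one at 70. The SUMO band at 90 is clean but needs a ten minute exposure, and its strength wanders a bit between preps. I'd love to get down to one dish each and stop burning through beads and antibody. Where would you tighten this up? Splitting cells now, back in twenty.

I'd start with the elution. That fat 140 band is probably undissociated dimer, which can hide SUMO from the antibody even while HA blots well. Much of your SUMOylated enzyme may be sitting unseen near 160, and variable dissociation would explain the wandering 90 band.

Seed a few extra wild-type dishes now. Split one IP five ways: your usual elution, 2x SDS sample buffer with fresh 100 mM DTT at 95°C for 10, 30 and 60 minutes, and sample buffer with DTT and 8 M urea at 37°C for 30 minutes. Blot the full lanes for HA and SUMO. If 140 falls while 70 and 90 rise, you've gained signal for free. Keep the mildest treatment that gives nearly all monomer, going cooler and longer if the protein fragments or aggregates.

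Whatever that shows, I'd also change these:

- Use a high-sensitivity ECL substrate, which may cover the fourfold drop alone, and try the primary at 1:2,000.
- Cut to 15 µl beads per dish, checking the flow-through once for HA.
- Load 90% of the eluate for SUMO and 10% for HA.
- Lyse hot in 1% SDS with fresh 20 mM NEM, then dilute tenfold into Triton buffer, since SUMO proteases can survive RIPA.

Confirm that one wild-type dish works before committing all twelve, and use two if it's marginal. Run wild type on every gel and normalize SUMO to unsaturated HA. Watch any remaining 140 band, because a mutant that changes dimer stability could masquerade as a SUMO mutant.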